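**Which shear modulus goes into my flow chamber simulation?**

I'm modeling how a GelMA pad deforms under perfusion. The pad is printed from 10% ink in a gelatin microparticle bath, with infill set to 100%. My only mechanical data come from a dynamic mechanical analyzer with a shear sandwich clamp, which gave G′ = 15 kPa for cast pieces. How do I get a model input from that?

**Best answer:** Most people trim the cast value for dilution and porosity, but that gives about threefold softening when the real loss can be well beyond tenfold. Bath particles likely become embedded and melt away, so even 100% infill leaves porous gel.

Divide by 15–20 instead. Start your model at 0.75–1 kPa and try lower values too. This is a ballpark factor that hasn't been widely verified, so put released prints from about three batches in your analyzer, run castings at the same settings, and enter the measured print modulus.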